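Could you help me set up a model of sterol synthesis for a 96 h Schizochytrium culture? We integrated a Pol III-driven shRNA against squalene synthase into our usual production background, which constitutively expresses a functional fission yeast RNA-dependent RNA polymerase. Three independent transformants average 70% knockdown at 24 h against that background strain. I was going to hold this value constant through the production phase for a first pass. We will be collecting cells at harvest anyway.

The RNA-dependent RNA polymerase in your background strain is what decides this. Ordinary Schizochytrium lacks the enzyme, and its shRNA knockdown dwindles over a fermentation however steady the promoter looks. For such a strain, I would mark down a day-one result before using it at 96 h. Your cells already carry the addition that stabilises silencing, so that markdown does not apply, and imposing it would probably understate your repression.

Go ahead with your first pass as planned. For each transformant, calculate K = 1 − R_shRNA/R_parent from normalised transcript levels, keeping the polymerase-expressing background as the parent. Use the mean of 0.70 across the production phase, which leaves squalene synthase mRNA at 30% of the control level. Convert that to enzyme capacity as you normally would, and carry the spread among transformants through the model.

State that constant knockdown is a modelling assumption. Since you are collecting cells at harvest, run the same qPCR on them and on the parent, and enter the measured value when you have it.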